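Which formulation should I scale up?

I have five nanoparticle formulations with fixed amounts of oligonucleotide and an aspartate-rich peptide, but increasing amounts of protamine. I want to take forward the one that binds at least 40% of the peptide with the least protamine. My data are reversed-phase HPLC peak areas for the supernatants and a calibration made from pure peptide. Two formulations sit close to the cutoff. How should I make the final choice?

The usual approach is to read every supernatant against pure peptide, but that assumes the peptide elutes equally well from every injection. With little or no protamine, some acidic peptide can linger in the instrument until the following run, even with a stronger gradient. Standards then read low, which understates loading. Your supernatants probably differ in residual protamine too, so the comparison itself may be distorted. You could reject the very formulation you want.

Choose after remeasuring with the same protamine addition in all vials.

First clear the particles, so that the addition cannot shift binding. Try two hours at about 21,000 g and 4 °C, transfer the liquid, and spin for two more. Prepare four or more standard levels in water, each twice independently. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant, including the protamine-rich ones. That supplies 75 µg/mL. The totals need only be sufficient, and will not match.

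Provided the vials remain clear, separate on C18 with 0.075% TFA, using about 3.5–66.5% acetonitrile in 15 minutes and detection at 215 nm. Bracket the samples with standards and verify that the two compounds resolve.

Treat 75 µg/mL as provisional, since it rests on qualitative experience with a single peptide and instrument. Run protamine-only blanks after spiked and unspiked top standards, expecting negligible peptide after the spiked one. Confirm a constant peptide area from 75 µg/mL up to the total protamine in your richest vial. Increase the spike if carry-over remains or area keeps climbing, and test recovery of peptide added to one supernatant. Do not use a spike that coelutes or clouds the sample. Acidifying standards and cleared supernatants beforehand may prevent precipitation, but needs fresh validation.

Finally, using pre-spike concentrations, compute loading (%) = 100 × (1 − free concentration / applied concentration). Scale up the lowest-protamine formulation that reliably reaches 40%.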